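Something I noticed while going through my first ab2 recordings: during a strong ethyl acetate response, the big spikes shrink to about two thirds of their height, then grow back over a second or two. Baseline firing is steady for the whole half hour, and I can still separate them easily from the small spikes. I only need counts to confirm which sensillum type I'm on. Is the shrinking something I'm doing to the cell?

No, that's normal for an olfactory neuron firing hard. During a strong response, the receptor current changes the voltage across the sensillum and sodium channels have less time to recover between spikes, so the recorded spikes get smaller. Recovery within seconds and a steady baseline for half an hour both point to a healthy cell.

Since you can still separate the two sizes, your counts are fine. To confirm the sensillum type:

1. Check for two spike classes and no response to CO2, which separates ab2 from ab1, where ethyl acetate also works well. A gentle breath is enough for a quick test.
2. Confirm that ethyl acetate drives the large A spikes, as you've already seen.
3. Puff ethyl 3-hydroxybutyrate at around 10^-4 to 10^-2, which should drive the small B spikes.

Count over a fixed window, such as 500 ms from response onset, and subtract the count from the same length of baseline. If you use automatic detection, set the amplitude cutoff from the smallest A spikes in the burst, because one based on resting height can miss them or assign them to B. Should the two sizes ever merge, dilute the ethyl acetate another ten- to hundredfold.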